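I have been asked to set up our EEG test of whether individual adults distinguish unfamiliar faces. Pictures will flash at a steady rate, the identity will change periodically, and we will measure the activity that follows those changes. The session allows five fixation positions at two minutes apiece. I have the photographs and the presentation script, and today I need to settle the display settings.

The familiar shortcut is to squeeze the face into central vision, but that costs much of the identity signal, and position may still matter. At 3°, with my recording time, roughly six people in seven would miss significance somewhere.

So size comes first. Detection plateaus around 6.7°, which means I need an image height of at least 0.117 times the viewing distance. Should we cut back to one position, I will put the cross just under the nasion. Support for that spot is thin, so I will check it with repeat recordings.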